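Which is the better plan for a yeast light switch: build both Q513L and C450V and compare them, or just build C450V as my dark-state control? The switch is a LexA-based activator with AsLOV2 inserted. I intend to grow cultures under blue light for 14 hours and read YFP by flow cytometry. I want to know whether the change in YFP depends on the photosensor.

The usual choice is C450V alone, but losing the adduct-forming cysteine doesn't guarantee indifference to hours of light. In HEK293T-derived cells, a Gal4-VP64 insertion switch carrying it still changes expression roughly 20-fold overnight. So does the I532E/A536E lit mimic, whereas Q513L stays flat. Results vary between labs, and in yeast this is a risk to check, so build both.

Grow four strains together: the parent switch, the two dark mimics and the activator without AsLOV2. Split each between darkness and the full 14 hours at your working intensity. Keep YFP below saturation and subtract autofluorescence.

A usable control has a dark/light ratio near one and gives as much YFP as the parent does in darkness. If your switch is off in the dark, confirm expression too, since a missing protein would pass. A response without AsLOV2 means that light affects the assay by another route. If that strain is flat, reject any mutant that responds.

Use whichever mutant passes, and if both fail, call neither one locked.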